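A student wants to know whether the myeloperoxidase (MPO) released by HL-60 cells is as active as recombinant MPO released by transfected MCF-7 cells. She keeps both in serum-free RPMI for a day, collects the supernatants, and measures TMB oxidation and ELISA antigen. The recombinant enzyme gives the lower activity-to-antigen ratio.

Repeat both cultures with catalase present throughout conditioning.

1. Why could her ratios mislead? Hydrogen peroxide in medium destroys MPO activity without removing antigen, and exposure varies between lines. Later care cannot reverse this.

2. How should she protect the enzyme? She should use complete medium in darkness, titrate catalase from around 0.5 µM until both ratios plateau at a common dose, and add 50 nM when collecting.

3. How should she assay it? She should immunocapture MPO, wash away catalase, which would consume the substrate peroxide, and develop with TMB, measuring antigen in separate wells.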